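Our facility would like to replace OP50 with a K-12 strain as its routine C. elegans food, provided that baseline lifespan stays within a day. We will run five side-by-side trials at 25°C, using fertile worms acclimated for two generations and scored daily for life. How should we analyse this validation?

You would be certifying sameness from a summary of all ages, and a summary can stay still while its ingredients move apart. Seedlings moved to fluridone gain branches on older root and lose them on newer root, sometimes with no net change.

For your worms, food mainly affects the first ten or so days of adulthood. Later deaths weaken or offset that difference, so the standard logrank test could let a two-day shift through unnoticed.

Put the generalized Wilcoxon test, which favours early differences, in the protocol as primary, stratified by trial, and list logrank as secondary. Neither p-value establishes equivalence. Approve the switch only if the confidence interval for the difference in Kaplan-Meier mean lifespan falls entirely between −1 and +1 day.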